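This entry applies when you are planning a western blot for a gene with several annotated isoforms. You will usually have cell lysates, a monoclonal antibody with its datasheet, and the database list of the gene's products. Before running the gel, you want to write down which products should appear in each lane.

1. Translate each coding sequence and merge identical proteins, matching old names to current ones. Transcripts differing only in untranslated regions still receive separate protein names.
2. Obtain the immunogen's exact boundaries and align every protein against all of it. This step matters most. The datasheet's isoform name can omit proteins sharing the epitope, while its domain name can hide an extension into alternatively spliced sequence.
3. Split the immunogen wherever the set of matching isoforms changes, because even different tails can begin alike. Expect bands from complete matches, and mark partial matches as possible.
4. Express tagged isoforms individually, beside an empty-vector control. Probe with the monoclonal and an anti-tag antibody from another species in separate fluorescence channels. A tag-only band distinguishes failed recognition from failed expression. Confirm with an antibody against a common domain.
5. Predict untested isoforms from the segment found in all positives and no negatives, since it probably holds the epitope. Folding or modification can mislead you, so confirm that location by deletion or peptide competition.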